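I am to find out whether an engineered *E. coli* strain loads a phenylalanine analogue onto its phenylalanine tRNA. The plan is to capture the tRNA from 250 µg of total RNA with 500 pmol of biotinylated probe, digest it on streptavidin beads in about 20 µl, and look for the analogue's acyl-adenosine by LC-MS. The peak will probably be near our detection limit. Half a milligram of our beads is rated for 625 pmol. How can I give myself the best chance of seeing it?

My instinct is to add beads so that nothing escapes, but half a milligram already has room for all the probe. Doubling it in this volume costs about 60% of the signal, which could turn a small real peak into an apparent absence.

RNA is the thing to increase. Going up to 500 µg should buy roughly 75% more signal. I cannot count on further gains above that.

The bead penalty is established for this tRNA on a single magnetic product, so I should check ours. I will split one preparation into replicate captures on 0.5 and 1 mg. For each, I will record the supernatant volume and spike a fixed aliquot with internal standard. Then I will divide the summed 2′ and 3′ peaks by the standard's peak and scale up to the whole supernatant. Controls lacking RNase or using an unrelated probe should be blank.

Unless that comparison favors the larger mass, both the engineered strain and its parent will get 0.5 mg of beads and 500 µg of RNA.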